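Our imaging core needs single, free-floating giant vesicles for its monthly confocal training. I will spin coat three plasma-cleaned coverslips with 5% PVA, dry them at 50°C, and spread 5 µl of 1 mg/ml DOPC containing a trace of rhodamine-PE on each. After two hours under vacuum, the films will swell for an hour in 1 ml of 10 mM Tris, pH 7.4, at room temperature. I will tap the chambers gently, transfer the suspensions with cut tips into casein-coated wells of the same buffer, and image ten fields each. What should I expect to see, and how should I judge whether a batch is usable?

The films should swell well, since DOPC is fluid at room temperature and dilute Tris is no obstacle on PVA. Two hours of vacuum is ample for 5 µl of solvent, while cut tips and casein should limit shearing and rupture on the glass. A little PVA in the membranes might affect mechanical measurements, but hardly a training session.

Finding the vesicles is the bigger risk. My 5 µg of lipid is about 6 nmol, enough for at most a million vesicles of 20 µm diameter. If 1 to 10% ends up as detached giants, which is a guess, I will have 10,000 to 100,000 per millilitre. A field 200 µm square, catching vesicles over about 20 µm of depth, samples less than a nanolitre. Ten fields would then contain about one vesicle at best, even before dilution into the wells. With identical buffer inside and outside, almost nothing draws them to the bottom, so I would probably see dark fields with an occasional drifting ring and could reject a perfectly good batch.

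Making the interiors denser would collect vesicles from several millimetres of liquid into one plane, enriching them more than a hundredfold. A density difference of about 1% should sink a 20 µm vesicle at 2 to 3 µm per second, or through 3 mm in roughly twenty minutes. They would rest unattached above the casein, still enough for a beginner to scan.

I will therefore swell in Tris containing 200 mM sucrose, transfer into about three volumes of Tris with osmotically matched glucose, and image just above the glass after 30 to 60 minutes. I will call a batch usable if ten fields offer around ten or more separate, round vesicles over 10 µm across, with thin single outlines, dark interiors and a slight wander showing that they are not stuck.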